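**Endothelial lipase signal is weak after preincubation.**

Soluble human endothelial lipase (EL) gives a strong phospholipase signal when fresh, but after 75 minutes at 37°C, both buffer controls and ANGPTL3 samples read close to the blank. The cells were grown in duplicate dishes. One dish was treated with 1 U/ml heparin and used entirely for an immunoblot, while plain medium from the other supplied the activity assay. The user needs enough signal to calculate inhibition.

**Likely cause.** The preincubation is too long. EL spontaneously loses roughly half its activity every 25 minutes at 37°C, so only about an eighth may remain.

Heparin deserves attention when it is present during warming, including through harvest carryover. It can accelerate this loss while blocking ANGPTL3, so samples containing it need their own baseline. Here the heparin-treated material all went to the blot, and none reached the assay. The usual buffer control is correct.

**Remedy.** Keep fresh medium on ice until starting. Decay rates can vary, so try preincubations of 10, 20 and 30 minutes, and choose one that leaves the control well above background. Keep this step at 37°C, because ANGPTL3 inhibits poorly at lower temperatures. Read at room temperature and subtract the blank slope from each linear reaction slope. Calculate inhibition as 1 − (ANGPTL3 rate / buffer rate), using tubes warmed for equal times. If the signal is still weak, increase the amount of conditioned medium equally in all tubes.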